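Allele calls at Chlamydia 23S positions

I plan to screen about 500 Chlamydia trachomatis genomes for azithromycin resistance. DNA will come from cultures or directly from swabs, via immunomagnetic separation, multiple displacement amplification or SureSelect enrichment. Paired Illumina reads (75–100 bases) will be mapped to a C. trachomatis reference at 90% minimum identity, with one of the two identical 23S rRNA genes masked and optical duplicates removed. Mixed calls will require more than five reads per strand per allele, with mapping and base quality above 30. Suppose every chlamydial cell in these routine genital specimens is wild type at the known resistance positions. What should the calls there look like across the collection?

An allele call reflects every read that aligns at a position, whichever organism supplied it. Genital swabs contain abundant other bacteria, often with several rRNA operons each. Immunomagnetic separation leaves some behind, displacement amplification copies their DNA, and capture baits can retain conserved ribosomal sequences.

The resistance positions lie in the highly conserved peptidyl transferase region of 23S rRNA. A 90% threshold permits roughly seven to ten mismatches per read, so some foreign reads should align. Mapping quality will not reliably exclude them, because it measures uniqueness within the reference, and masking the second gene makes the remaining copy unique. Their bases are accurately sequenced and occur on both strands. About a dozen such reads would satisfy the mixed-call rule, only around 1% at thousandfold depth.

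What matters next is which base these reads carry. At 2058 and 2059, in E. coli numbering, most bacteria share the chlamydial wild-type A, so foreign reads usually reinforce the correct call, although macrolide-resistant flora could occasionally contribute variants. Position 2611 is different. Wild-type C. trachomatis has T there, and T2611C is a resistance-associated change, but C is the normal base in many other bacteria. Entirely susceptible flora can therefore supply the apparent resistance allele, next to a particularly conserved stretch. The pairing partner, 2057, has a similar problem where flanking similarity permits mapping, since many bacteria carry G against the chlamydial A.

The collection should therefore show mostly wild-type calls, but with spurious mixed calls in a subset, especially at 2611. These should concentrate in directly sequenced swabs and be rare in clean cultures, and heavy contamination could even flip a consensus call. Excess 23S depth and linked neighbouring mismatches would reveal their origin. Before reporting heteroresistance, map competitively against other bacterial 23S sequences and require that variant reads and their mates be specifically chlamydial.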